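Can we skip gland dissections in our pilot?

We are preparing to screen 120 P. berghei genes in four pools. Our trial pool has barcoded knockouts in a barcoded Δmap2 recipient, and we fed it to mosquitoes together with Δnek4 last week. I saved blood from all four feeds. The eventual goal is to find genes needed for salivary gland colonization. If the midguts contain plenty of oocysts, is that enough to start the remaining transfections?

Keep the dissections and hold the transfections. Plentiful oocysts show that mating worked, but they cannot show that progeny inheriting the recipient's deletion develop as well as their siblings.

Sequence your saved blood, midguts from about day 12, and glands from day 21. Keeping the feeds separate, work out B/(B + T), where B is the recipient barcode count and T is the sum of target counts. A mutant contributes one of each, so a harmless background should remain near one half, with variation similar to that in blood.

Your recipient is a likely one to fail. Δmap2 typically looks ideal in blood, while its share in oocysts and gland sporozoites is depressed and inconsistent. Losing entire oocysts would remove both barcodes together, so the suspicion falls on sporozoite development. This has not been widely tested, which makes your own pilot valuable.

If you see that pattern, change recipients, since dropping B from the analysis cannot undo interactions between mutations. I would start a Δhap2 pilot now and build the remaining pools in that line once it passes.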